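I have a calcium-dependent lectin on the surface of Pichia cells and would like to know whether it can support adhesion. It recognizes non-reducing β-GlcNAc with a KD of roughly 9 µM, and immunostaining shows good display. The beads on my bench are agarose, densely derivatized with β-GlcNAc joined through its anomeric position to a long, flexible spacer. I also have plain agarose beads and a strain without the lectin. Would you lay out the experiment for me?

You can run a standard adhesion assay on those beads. Lectins with this specificity can run into trouble on beads made of chitin, where the long chains offer few accessible ends and a partial chitinase digestion may be needed before cells will hold. Your sugar is tethered through its anomeric position on a spacer, so it is already presented as an exposed terminal residue, in many neighboring copies. No enzyme treatment is called for.

First, rinse the GlcNAc beads and the plain beads free of preservative. Equilibrate both in binding medium containing 10 mM CaCl₂, avoiding chelators and concentrated phosphate.

Next, label the two strains fluorescently and suspend them at equal densities in the same medium. Pair each strain with each bead type, using a cell-to-bead ratio of 3:1. Set up a fifth tube containing displaying cells, GlcNAc beads and excess free GlcNAc, and keep that competitor in its washes.

For every tube, dilute 200 µL of the mixture with 1 mL of medium. Invert, incubate for two minutes and invert again. After ten seconds of settling, pipette off the supernatant. Then go through the wash a second time.

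Under the microscope, tally bound and unbound cells across about ten similar fields per condition. Report attached/(attached + free), noting that cells lost in the washes are not included. Displaying yeast may gather in small clumps, which should not count as bead adhesion. Adding 25 mM EDTA to a separate aliquot should disperse them if they depend on calcium.

Specific adhesion should appear as decoration of the GlcNAc beads by the lectin strain alone, weakened by free sugar. Should that pairing stay at background, the usual reading applies: this construct does not hold cells under these conditions. You would then check the activity of the displayed lectin and its reach beyond the cell wall.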